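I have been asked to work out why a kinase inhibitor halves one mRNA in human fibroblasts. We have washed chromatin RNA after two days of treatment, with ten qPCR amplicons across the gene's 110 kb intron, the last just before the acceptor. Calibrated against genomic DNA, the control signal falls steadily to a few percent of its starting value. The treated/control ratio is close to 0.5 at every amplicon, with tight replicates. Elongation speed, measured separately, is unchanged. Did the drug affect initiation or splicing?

Can I take a flat ratio at face value? It misleads when excised introns stay on chromatin and are slowly degraded from the 5' end. Their remains add signal near the acceptor and level out the nascent gradient, so a splicing change scales every amplicon alike.

Our control gradient is steep, though, as I would expect for a long mammalian intron, and we measured it in the chromatin fraction itself. Nothing has leveled it. I have no reason to tile another fraction or fit a retention term.

I will use the ordinary nascent model, in which signal equals initiation rate multiplied by the sum of the remaining transcription time and the wait for splicing. Transcription time dominates at the first amplicon, while the wait matters most at the last. Faster splicing would therefore pull the last ratios below the first, and they are no lower.

I will plot the normalized ratios with replicate errors, average across amplicons within each replicate, and report roughly halved productive initiation with no detectable change in splicing.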